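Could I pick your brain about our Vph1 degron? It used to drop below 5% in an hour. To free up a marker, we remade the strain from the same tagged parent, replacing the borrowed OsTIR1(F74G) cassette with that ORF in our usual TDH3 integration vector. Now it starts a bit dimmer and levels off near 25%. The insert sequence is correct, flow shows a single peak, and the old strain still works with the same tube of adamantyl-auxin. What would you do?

I'd put the whole borrowed cassette, including its promoter and terminator, into a vector with the marker you want, and integrate a single copy. My best bet is that the very strong TDH3 promoter makes too much TIR1. Excess receptor can both increase ligand-independent degradation and leave more target after auxin, which fits your dimmer start and higher plateau. Surplus TIR1 may occupy the degron and the SCF ligase separately instead of bridging them, though that mechanism is unproven. Replacing TDH3 with the moderate ADH1 promoter should also work, since it supplies enough TIR1 to take Vph1 below 5% in an hour.

First, compare the parent, the old strain and four to six new transformants at 0, 30, 60 and 120 minutes, subtracting an untagged control. Judge basal loss against the parent and depletion against each strain's own time zero. If only your current clone is poor, suspect tandem integration or a clonal defect and use a good sibling. If they're all poor, blame the construct.

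Blot for TIR1 if you can detect both versions, or use RT-qPCR. Higher expression supports restoring the old promoter or using ADH1. Lower expression is less likely but would also explain the plateau, and I'd then check the promoter and integration junctions. Compare the full maps too, since moving only the ORF could have left behind a fusion partner or localisation signal.

Have a look at the remaining fluorescence under the microscope. Signal on the vacuolar rim suggests surviving Vph1, whereas signal in the lumen suggests free fluorophore, which flow would count as undegraded protein.

If time is short, just swap the marker in the old, working strain.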